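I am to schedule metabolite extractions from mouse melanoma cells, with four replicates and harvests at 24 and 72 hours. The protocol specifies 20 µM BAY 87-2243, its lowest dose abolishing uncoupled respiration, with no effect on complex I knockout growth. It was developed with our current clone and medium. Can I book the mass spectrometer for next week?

I'm inheriting a number, and such numbers mislead when the material differs from that used to establish them. A melting-heat reference chosen for pure poly(lactic acid), for example, overstates crystallinity once a plasticizer changes the crystal form. Likewise, a human-cell dose of this inhibitor can be twentyfold too low for mouse melanoma.

But that requires a change of model, and mine is the same clone in the same medium. The dose already meets the tests that matter: maximal respiration disappears and knockouts are spared. Its size is no reason to reduce it. I'll use 20 µM with matched vehicle controls, stagger the treatments to share a harvest day, and book next week.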